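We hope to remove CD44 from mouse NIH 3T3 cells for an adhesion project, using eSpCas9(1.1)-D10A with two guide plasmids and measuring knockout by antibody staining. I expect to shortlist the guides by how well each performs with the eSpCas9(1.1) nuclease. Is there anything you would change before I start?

Poor nuclease guides can make good D10A nickase pairs, so your shortlist may exclude useful ones. That is known from plasmid-transfected human lines, and needs checking in mouse cells. Give each weak guide a strong opposite-strand partner, PAMs outward, within about 100 bp, and test them with your nickase. Keep total DNA equal and include non-targeting and working-pair controls. Retain combinations that clearly beat both single nicks and the weak guide's nuclease result, then choose among all your pairs by CD44 loss.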